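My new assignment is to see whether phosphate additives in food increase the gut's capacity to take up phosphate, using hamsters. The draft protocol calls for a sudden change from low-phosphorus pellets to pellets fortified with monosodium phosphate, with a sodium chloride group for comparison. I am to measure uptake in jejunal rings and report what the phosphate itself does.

Monosodium phosphate adds acid, and the chloride group won't cover that. Such food can boost uptake in rats. My own hunch is that acidity contributes, since rat jejunal vesicles show no boost with all diets at pH 7.2. Hamsters could differ, and labs already disagree, so I must check here. I'll blend K2HPO4 and NaH2PO4 to give equal phosphorus at the control food's pH, verify that in identical water slurries, and account for sodium and potassium. All three diets will run together, and I'll credit phosphate with an increase only if the blend produces one too.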